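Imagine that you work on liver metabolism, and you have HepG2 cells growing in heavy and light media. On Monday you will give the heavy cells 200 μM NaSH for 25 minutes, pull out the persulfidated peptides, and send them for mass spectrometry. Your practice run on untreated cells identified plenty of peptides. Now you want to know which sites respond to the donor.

Each peptide you see comes from a persulfide that was either there already or formed during treatment. Cells carry plenty at rest, so you get a long list regardless. Only the treated-to-vehicle ratio tells you about induction.

Will that ratio move? Perhaps not. Sulfide cannot modify a reduced thiol directly. In HEK293 cells, a pulse like yours can leave virtually all measured sites where they were, while polysulfide, or several hours of a slow donor, lifts most of them. But labs disagree. Give certain other cells sulfide salts for 1 to 24 hours, and total persulfidation clearly climbs. The reason for that difference has not been tested.

So spend Monday on a pilot in your HepG2 cells, with vehicle, NaSH, and Na₂S₄ as your polysulfide positive control. Divide each ratio by the median for non-cysteine peptides in the unenriched input, because centering the enriched peptides would hide a general rise. If sulfide shifts them, carry on. If only polysulfide does, map with that or try other sulfide doses and times. If neither does, troubleshoot your assay.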